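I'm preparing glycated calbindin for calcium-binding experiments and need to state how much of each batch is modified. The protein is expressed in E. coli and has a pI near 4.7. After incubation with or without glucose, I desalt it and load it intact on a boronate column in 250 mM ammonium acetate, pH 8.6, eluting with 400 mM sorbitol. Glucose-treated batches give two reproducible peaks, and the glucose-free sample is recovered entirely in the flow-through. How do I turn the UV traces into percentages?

The ordinary area ratio will serve, using the runs you already have. With an acidic protein, 250 mM ammonium acetate sometimes holds unmodified molecules on the column and makes glycation look greater than it is. The warning sign is an appreciable retained peak from unstressed material, and the remedy is to reduce the acetate toward 100 mM. Your glucose-free calbindin passes straight through in the very same buffer, so the salt is not trapping unmodified protein. Reducing it would remove no background and could weaken capture of the glycated form.

Correct each 280 nm trace with a buffer-only run, then integrate both peaks. The apparent percentage glycated is 100 × retained area/(retained area + unretained area). Your 400 mM sorbitol is already at the strength generally needed for full elution. Average the replicates for each batch and record that the control showed no detectable binding. Label the result as the share of molecules retained, since it does not tell you how many glucose units each one carries.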